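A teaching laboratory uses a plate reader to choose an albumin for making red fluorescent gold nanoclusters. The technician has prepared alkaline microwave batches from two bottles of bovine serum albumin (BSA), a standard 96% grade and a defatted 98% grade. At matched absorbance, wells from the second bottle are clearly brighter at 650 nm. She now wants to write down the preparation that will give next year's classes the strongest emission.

A quick reading of this plate would credit defatting for the brightness and declare the second bottle the best possible template. However, the bottles differ in two ways. Higher purity helps most, possibly because fewer contaminating proteins compete for gold. Removing bound fatty acids actually costs a little brightness. Defatted albumin unfolds more easily, but alkali and heat unfold both forms to about the same extent.

1. Choose BSA of at least 98% purity. If it will be used as supplied, buy it not defatted. For the highest yield, supplement the defatted grade with six palmitic acid molecules per protein, and expect a gain of about a quarter.

2. Mix 1 mL of 40 mg/mL BSA with 1 mL of 10 mM chloroauric acid for 90 seconds. Add 0.2 mL of 1 M NaOH, stir for 90 seconds, microwave at 150 W for 10 seconds, and rest for 20 minutes.

3. For defatted BSA, calculate the palmitic acid mass as 6 × BSA mass × 256/66,400. This batch needs about 62 µL of a 15 mg/mL ethanol stock, added before or immediately after synthesis.

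4. With a new lot, first split a fresh, unsupplemented batch and add 0, 1, 2 and 6 equivalents, keeping ethanol constant. The evidence covers only one supplier and recipe, so look for a rising trend across your wells. Gains from larger doses, or from supplementing ordinary BSA, are not established.

5. Read samples at equal ages. Undialyzed solutions at 4 °C peak around day four and lose half their intensity within about a month.

6. Confirm the plate ranking with dilute samples in cuvettes. Excite at 280 nm and integrate the band near 650 nm, excluding protein fluorescence. Calculate the quantum yield as QY = QYr × (I/Ir) × (Ar/A) × (n/nr)². Here I is integrated emission, A is absorbance, n is refractive index, and r marks a reference such as tryptophan (QY 0.12).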